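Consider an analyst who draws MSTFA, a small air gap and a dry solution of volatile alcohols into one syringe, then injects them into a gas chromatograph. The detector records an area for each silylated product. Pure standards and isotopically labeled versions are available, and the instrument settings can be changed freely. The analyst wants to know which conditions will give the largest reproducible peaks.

Set the inlet below the reagent's boiling point of about 130 °C, starting near 100 °C. To see why, write area as A = s × n × c × t, where s is detector sensitivity, n is amount injected, c is conversion and t is transfer.

Cold slows the reaction and impairs transfer. Heat helps both, but shortens the reagent's stay, so the customary 200–250 °C probably cuts conversion short. The product c × t should therefore peak in between.

A reference heated with an equal volume of MSTFA at 70 °C for 60 minutes, unpierced, has c close to 1. Apparent yield is thus (A/n) divided by the reference's A/n. A labeled analogue shares c × t, so its ratio serves for quantification but cannot locate the optimum.

For chloropropanols, expect about two-fifths at best. Separating reaction from transfer can give half or more: ramp from 60 to 250 °C at 2 °C/s, with 120 seconds splitless.

This mechanism is inferred and laboratories' results conflict. Check by scanning around 100 °C in quadruplicate, judging the limiting analyte's yield and scatter.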